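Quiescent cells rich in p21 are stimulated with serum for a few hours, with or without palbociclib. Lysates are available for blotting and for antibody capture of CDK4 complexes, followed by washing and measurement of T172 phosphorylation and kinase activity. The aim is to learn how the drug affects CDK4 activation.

A cyclin D1 precipitate sums two pools: signal = p21-bound contribution + p21-free contribution. A p21 precipitate samples only bound CDK4. Bound complexes dominate untreated cells, suggesting that both precipitates should lose signal together. But palbociclib apparently leaves active kinase p21-free, and washing should remove the drug. Consequently, T172 phosphorylation and activity can persist with cyclin D1 while falling with p21. Precipitate both separately, and judge cellular inhibition by lysate phospho-pRb divided by total pRb. The redistribution is inferred from one cell line, so check that cyclin D1-associated activity survives p21 depletion.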